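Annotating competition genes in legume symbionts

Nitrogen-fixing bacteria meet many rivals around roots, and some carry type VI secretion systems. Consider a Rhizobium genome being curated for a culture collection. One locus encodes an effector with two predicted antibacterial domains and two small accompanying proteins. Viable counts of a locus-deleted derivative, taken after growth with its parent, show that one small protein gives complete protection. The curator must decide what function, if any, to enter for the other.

Protection can be measured only where there is damage to prevent. A species may be naturally insensitive to one of its own effector domains, and the matching immunity protein then appears useless. Such insensitivity has been described for very few effectors, so it must be tested rather than presumed.

The test requires two things. The first is a different species that is harmed when each domain is expressed in it, with periplasmic targeting for cell-wall enzymes. The second is a Rhizobium attacker stripped of its antibacterial effectors, since unrelated prey could die from any of them. This attacker should retain its immunity genes and Hcp secretion while killing no better than a secretion mutant.

The full effector and each secreted single-domain truncation are then restored separately, alongside a vector control. Each attacker meets both prey species carrying neither, one or both small proteins, and log survivor counts are compared within species. A protein earns its annotation when it, and not its neighbour, neutralises a truncation. Killing confined to the foreign species is entered as prey-dependent activity.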